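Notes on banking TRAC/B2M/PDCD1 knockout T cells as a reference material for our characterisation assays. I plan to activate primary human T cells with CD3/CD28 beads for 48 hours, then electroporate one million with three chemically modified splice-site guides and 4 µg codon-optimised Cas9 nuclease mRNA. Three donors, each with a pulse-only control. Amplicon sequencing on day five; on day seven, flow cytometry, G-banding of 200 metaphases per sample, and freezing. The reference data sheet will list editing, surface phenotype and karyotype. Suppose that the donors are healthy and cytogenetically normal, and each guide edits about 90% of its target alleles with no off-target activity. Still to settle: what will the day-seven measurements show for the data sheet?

After 48 hours on beads, a T cell is entering rapid division. Within hours of electroporation it makes Cas9 nuclease, which cuts both DNA strands regardless of whether the guides target splice sites. Up to six alleles are attacked over the same period, at TRAC on 14q11, B2M on 15q21 and PDCD1 on 2q37, and accurate repair restores a target for recutting.

The main risk is that ends from different breaks meet, or that a chromosome arm is lost at mitosis. Neither requires off-target activity. Arrest and death will remove many dicentric or badly unbalanced cells, but five days is too short to clear them all, and balanced translocations can keep dividing. Even a 2% frequency would give about four abnormal metaphases in 200. Amplicon sequencing misses these alleles because they lose or separate the primer sites.

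Meanwhile, existing CD3 and B2M turn over and are diluted, so their loss should be visible by day seven. PD-1 is less informative because it also declines in control cells as activation fades. Some splice-site indels will also preserve function.

The data sheet should therefore show about 90% editing per locus, roughly 80 to 90% CD3-negative cells, roughly 70 to 85% B2M-negative cells, and low PD-1 that needs restimulation to interpret. Triple knockouts would be roughly 50 to 70%. The edited karyotype will most likely be an abnormal mosaic, with a normal majority and roughly 2 to 10% of metaphases carrying translocations, truncations or losses involving chromosomes 2, 14 and 15. Pulse-only controls should be essentially normal. Banding will undercount subtle exchanges near the tip of 2q, so junction ddPCR or FISH should be added, with frequencies reported per donor and rechecked after thawing. If a karyotypically normal reference is required, a base editor with suitable guides would greatly reduce these rearrangements.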